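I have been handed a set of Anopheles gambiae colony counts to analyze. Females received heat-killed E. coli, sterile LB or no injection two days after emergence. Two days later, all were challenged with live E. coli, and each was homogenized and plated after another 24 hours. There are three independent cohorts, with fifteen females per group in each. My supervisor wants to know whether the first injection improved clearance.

Counts like these arise when a mosquito receives a known dose and whatever remains viable a day later grows on a plate. Fewer colonies mean better control of the challenge.

Does the killed inoculum worry me? It would if it had gone into larvae and we were measuring adults. Protection across metamorphosis seems to need a stimulus that lasts, so dead cells can give a negative result where live bacteria would have worked. In that case I would ask for live-injected larvae and a bead comparison. But these females had already emerged when first injected. No metamorphosis separates the two exposures, and killed cells are a reasonable stimulus that adds no colonies to the plates.

I will do the ordinary analysis. I will convert colonies to bacteria per female, inspect the distributions, and model log load by treatment with cohort as a block. The main contrast is killed cells against LB, while LB against no injection measures the effect of injection itself. I will report fold differences with confidence intervals for this two-day gap.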